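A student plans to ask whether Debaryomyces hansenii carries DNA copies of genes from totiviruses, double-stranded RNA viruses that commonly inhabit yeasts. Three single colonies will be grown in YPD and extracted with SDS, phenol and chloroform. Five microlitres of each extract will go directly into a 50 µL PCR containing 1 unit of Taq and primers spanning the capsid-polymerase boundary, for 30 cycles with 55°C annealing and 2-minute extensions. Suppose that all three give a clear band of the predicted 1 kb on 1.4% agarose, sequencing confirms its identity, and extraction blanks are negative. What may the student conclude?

The question is what served as the template. SDS, phenol and chloroform extraction recovers RNA as well as DNA, so if the yeast harbours a totivirus, its double-stranded RNA will enter the PCR. Could that give the band without any DNA copy?

For that to happen, Taq would have to reverse-transcribe about a kilobase of viral RNA. Taq does have slight reverse transcriptase activity, but it is very inefficient in ordinary magnesium-containing buffer and is mainly relevant to short targets. Here there is no reverse transcription step, the target is long, and the RNA strands can reanneal or fragment during heating. A clear 1 kb band from all three extracts after only 30 cycles is therefore not plausibly explained by RNA. It is just what a DNA template would give, even at one copy per cell.

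The other observations support that reading. Sequencing rules out an unrelated product that happens to be the right size. The negative extraction blanks argue against contaminated reagents or general carryover, and agreement among three colonies shows that the result is reproducible within this strain.

The primers define how far the claim extends. Because they span the capsid-polymerase boundary, the product shows that parts of both genes lie next to each other on the same DNA molecule. It does not show that either gene is complete or expressed. Nor does it distinguish a chromosomal insertion from an extrachromosomal copy, which would require linking the sequence to flanking host DNA.

The student may conclude that this strain of D. hansenii carries a DNA copy of totivirus-like sequence spanning the capsid-polymerase junction. Since totiviruses replicate without a DNA stage, this points to viral RNA having been reverse-transcribed at some time in the past.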